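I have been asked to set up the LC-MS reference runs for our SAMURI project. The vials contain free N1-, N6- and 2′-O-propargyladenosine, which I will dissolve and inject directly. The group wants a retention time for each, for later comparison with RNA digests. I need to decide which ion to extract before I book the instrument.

Does the lighter SAMURI product matter here? It turns up when short RNA propargylated at adenosine N3 is gel-purified, giving +28 Da instead of +38 Da, and m/z 296.13 after digestion. My samples are free nucleosides substituted at other positions, and they go straight into the instrument. These three standards appear at the ordinary protonated mass, so I have nothing to correct. They are isomers, which means I should inject them separately to assign their peaks. I will extract m/z 306.12 and record each retention time.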